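A marker is only known to be exclusive in the states where somebody looked. My reading today concerned retinal organoids lacking the tumour suppressor RB1. Their dividing cone precursors display markers of ganglion and horizontal neurons, so those neurons seem to multiply while their share shrinks. The staining is real, but belongs to other cells.

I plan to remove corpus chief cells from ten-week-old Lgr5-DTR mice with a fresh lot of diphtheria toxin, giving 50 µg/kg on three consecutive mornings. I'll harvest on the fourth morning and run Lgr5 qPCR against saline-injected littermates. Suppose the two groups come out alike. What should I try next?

I too would be carrying a marker into an abnormal state, where new cells may adopt it. My chief cells match the dwindling neurons, and surviving gland and isthmus cells match the cone precursors. I might discard good toxin or raise a dose that already works.

Lgr5 mRNA can be undiminished at this point with nearly all chief cells dead, apparently because survivors make more. Other labs' experience is mixed, so I must check mine. Unlike the retinal workers, I can't exclude individual impostors from a homogenate, and Lgr5 in situ hybridization would light them up as well.

I'll therefore fix a strip of every stomach and stain for gastric intrinsic factor (GIF). Near-complete loss of basal GIF-positive cells, backed by histology and intact controls, will mean success. I'll troubleshoot dosing only if those cells remain.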